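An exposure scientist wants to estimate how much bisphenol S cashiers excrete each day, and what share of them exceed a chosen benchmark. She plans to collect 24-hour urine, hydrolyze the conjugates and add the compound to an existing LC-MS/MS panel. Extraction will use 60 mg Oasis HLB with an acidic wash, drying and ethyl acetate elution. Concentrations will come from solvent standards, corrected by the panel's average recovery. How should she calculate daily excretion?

Daily excretion is D = C × V, where C is the true concentration and V the daily urine volume. Setting other losses aside, solvent calibration reports C × R × M, where R is fractional recovery and M the signal fraction left after suppression. Dividing by the panel's average recovery, P, gives an apparent excretion of D × M × R/P.

Most analytes recover well here, but bisphenol S recovers much worse on HLB than on 30 mg Bond Elut Plexa. Her correction would understate excretion and could miss exceedances. Where does the missing compound go? My best guess is that it stays on the cartridge, either tightly bound or poorly eluted from a wet bed.

To obtain R, she should spike labeled bisphenol S into three pooled urine aliquots before extraction and three eluates before evaporation, on each sorbent. Downstream effects cancel, leaving R = mean urine-spike area / mean eluate-spike area. Comparing spiked final extract with a solvent standard gives M.

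She should include the whole panel, since some compounds favor HLB, adopt Plexa if the results support it, and calculate D = uncorrected concentration × V / (R × M).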